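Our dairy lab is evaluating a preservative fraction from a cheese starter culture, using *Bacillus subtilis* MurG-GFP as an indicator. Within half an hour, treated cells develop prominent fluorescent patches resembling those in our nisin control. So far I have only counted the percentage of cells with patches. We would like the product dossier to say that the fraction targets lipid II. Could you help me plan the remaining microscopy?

The patch count cannot support that claim, since a fraction that merely depolarizes could give the same count. MurG tracks fluid membrane domains, and losing the potential appears to pull some of them together with MurG still attached. The most useful change is to record what the rest of the cell looks like.

1. Run the fraction beside untreated cells, valinomycin, vancomycin and nisin. Adjust each dose to slow exponential growth by 50–70% without lysis. Start valinomycin near 10 µg/mL with 300 mM KCl, and give it a matching medium control.
2. Grow cells in rich medium at 30°C and treat at an OD600 near 0.3, because the normal pattern changes with growth phase. Image at 10 and 30 minutes, and reject cells that have lost phase density.
3. Give each cell separate scores for large foci, small foci and cytosolic glow. Small foci surviving beside large ones resemble valinomycin, and are clearest early. Large foci without small ones resemble vancomycin. Additional displacement into the cytosol resembles nisin.
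4. Stain a parallel sample with DiIC12. Similar patches would support clustering of fluid domains.
5. Test for depolarization with DiSC3(5) and GFP-MinD. You need both, because something in the fraction could interfere with the dye, and MinD reacts to some drugs that do not depolarize.
6. Superimpose two GFP-MreB frames taken 30 seconds apart. Complete overlap indicates arrested wall synthesis. Assess only membrane-bound MreB outside clusters, since membrane damage can itself create motionless clumps.

Let steps 5 and 6 decide the dossier's wording. Depolarization with moving MreB points to a membrane effect. Arrest supports wall inhibition, although naming lipid II would take a binding assay. The MurG categories rest on a single drug each, and a mixture may fit none, so check that your own references separate before classifying the fraction.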